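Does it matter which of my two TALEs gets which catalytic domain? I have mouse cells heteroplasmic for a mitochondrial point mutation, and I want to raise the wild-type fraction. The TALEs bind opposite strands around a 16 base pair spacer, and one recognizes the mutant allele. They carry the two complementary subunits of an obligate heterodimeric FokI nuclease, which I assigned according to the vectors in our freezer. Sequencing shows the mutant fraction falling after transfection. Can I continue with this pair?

Your mutant fraction falls because FokI cuts both strands, the broken genomes are degraded, and intact genomes replicate to replace them. Assignment by strand matters when TALEs carry a deaminase split at G1333. That enzyme preferentially edits one strand, so its C-terminal half should ride on the TALE binding opposite a central target cytosine. Your pair makes a double-strand break, so there is no edited strand to choose. Keep the constructs as they are, and follow heteroplasmy and mitochondrial DNA copy number against mock-transfected cells as usual.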